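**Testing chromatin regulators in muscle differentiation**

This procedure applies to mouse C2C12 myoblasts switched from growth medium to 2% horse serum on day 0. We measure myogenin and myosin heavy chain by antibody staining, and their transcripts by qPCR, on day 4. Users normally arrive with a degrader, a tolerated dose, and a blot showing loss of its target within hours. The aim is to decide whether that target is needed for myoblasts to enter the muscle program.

1. **Begin degrader and matched vehicle on day −1, in growth medium.** This step matters most. Dosing at the serum switch can miss an early requirement, because remaining protein or slowly changing chromatin may carry cells through the first hours.
2. **Check spare wells on day 0.** Confirm target loss, comparable density and retained MyoD. This tests whether you are still starting with equivalent myoblasts.
3. **Switch the medium and renew compound daily.** Uninterrupted treatment is the reference for every shorter schedule.
4. **Start additional wells on days 0, 1 and 2, treating until harvest.** A fixed end isolates the effect of starting late.
5. **Wash out other pretreated wells on days 0, 1 and 2.** A fixed start isolates duration. Verify that the protein returns, or the washout cannot be interpreted.
6. **Adopt the briefest exposure that matches the reference.** Judge RNA and staining separately, since their requirements may differ.

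The 24-hour lead comes from a different cell system. Test other leads before accepting a negative, and confirm positives by knockdown, since degraders can remove additional proteins.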